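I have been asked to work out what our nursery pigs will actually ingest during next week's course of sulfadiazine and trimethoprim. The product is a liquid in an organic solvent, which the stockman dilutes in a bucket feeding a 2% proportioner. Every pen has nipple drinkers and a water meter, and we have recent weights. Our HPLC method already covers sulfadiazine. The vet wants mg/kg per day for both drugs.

I could scale trimethoprim from sulfadiazine, but that assumes they travel together through a fiftyfold concentrate and the pipes. Most of the trimethoprim might be lost while the sulfonamide arrives, and neither the solvent nor a clean-looking bucket excludes that. I can't predict the loss for this product, so I need a trimethoprim assay too.

I'll measure both at several nipples through the day, then sum concentration (mg/L) times interval intake (L/kg) separately for each. Without that second assay, I'll have to report trimethoprim as "not determined".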